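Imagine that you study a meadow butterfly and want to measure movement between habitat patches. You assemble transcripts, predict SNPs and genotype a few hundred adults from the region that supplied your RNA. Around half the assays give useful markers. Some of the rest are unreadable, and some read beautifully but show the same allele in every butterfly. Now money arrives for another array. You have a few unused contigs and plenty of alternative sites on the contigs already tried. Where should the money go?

Ask what each disappointment tells you about the next site. An unreadable assay probably had an intron or an unnoticed variant under an oligo. Move elsewhere on the contig and you usually leave that obstacle behind. A readable assay with only one allele is worse news. Perhaps a couple of reads were erroneous, or came from a rare haplotype. Those reads extend along the alignment, and they may be the evidence for your alternative site as well. If you discard both groups, you waste good contigs, and if you retry both equally, you waste slots.

So begin by labelling every tested contig as failed, monomorphic, polymorphic or probably paralogous. Suspect paralogy when more than about nine in ten individuals appear heterozygous.

Next comes the decision that matters most. Fill the array from unused and failed contigs on equal terms, keeping away from the oligo sites that failed. Leave monomorphic contigs until last, even when their design scores are superb.

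Then look at read support. Prefer more than two reads of the minor allele, ideally from different butterflies. That is a reasonable precaution of unproven benefit, and it tilts you towards common alleles. Apply the same standard to your favourite hand-picked genes.

Now make your forecast. Yield equals the fraction of assays that work multiplied by the fraction of those that are polymorphic. Expect your original yield from unused and failed contigs, and about two-thirds of it from monomorphic ones. For our butterfly, that means two assays per marker against three.

Finally, check it, because the evidence is slim and the explanation is inferred. Calculate both fractions for each category, with binomial confidence intervals, and revise your ranking. Short exons or very dense variation can make failures repeat. And had you tested only a handful of butterflies, or a distant population, a monomorphic result would say much less about the contig.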